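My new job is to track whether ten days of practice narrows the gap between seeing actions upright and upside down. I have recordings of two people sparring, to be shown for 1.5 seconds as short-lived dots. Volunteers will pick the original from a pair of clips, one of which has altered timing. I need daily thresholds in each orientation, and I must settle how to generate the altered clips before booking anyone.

I need a gap on day one, or practice will have nothing to narrow. My instinct is to delay entire arms and legs, since that seems to attack the body's configuration. But with these displays, that gives about equal upright and inverted thresholds to begin with. Desynchronizing the joints inside each limb makes inverted thresholds roughly twice the upright ones.

So I'll drop the head and keep three randomly chosen limbs per fighter, with three joints each. I'll draw three random time offsets and deal them to each limb's joints in random order, so that no limb moves on a single clock. Nine dots will sample the 18 joints, each switching joints after 120 milliseconds. The original gets identical presentation without the offsets, and both clips turn over on inverted trials.

Each day I'll vary the spread of the offsets to locate 75 percent correct, then compute each volunteer's inverted threshold divided by their upright one. I expect a starting average near two, with individual scatter. That within-limb ratio is what I'll plot across the ten days.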